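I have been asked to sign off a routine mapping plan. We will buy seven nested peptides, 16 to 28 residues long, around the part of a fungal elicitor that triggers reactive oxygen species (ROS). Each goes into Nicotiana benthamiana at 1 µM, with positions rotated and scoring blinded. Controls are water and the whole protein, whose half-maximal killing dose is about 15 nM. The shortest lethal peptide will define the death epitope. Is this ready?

I notice that the positive control is a complete protein, while every test sample is a bare fragment. Nothing shows that a fragment in that state can produce the outcome being scored. Pieces cut from their context can lose an effect while keeping the residues responsible, probably because they break down or change shape.

ROS activity doesn't reassure me. An elicitor peptide can trigger ROS and leave tissue looking healthy, while the same segment on a carrier kills. I know that for only one family, but here it would give us an inflated minimum, or none at all.

I will send the plan back with the peptides assigned to ROS. For death, we should make the same seven segments as His-tagged maltose-binding protein (MBP) fusions, nickel-purified and uncleaved. The 1 µM dose can stay. Each leaf needs identically purified MBP and the full-length fusion, and I want the core compared free and fused. We will score on days two to five in three independent experiments, and count a segment as inactive only if its mass-checked fusion keeps matching MBP while a longer fusion kills.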